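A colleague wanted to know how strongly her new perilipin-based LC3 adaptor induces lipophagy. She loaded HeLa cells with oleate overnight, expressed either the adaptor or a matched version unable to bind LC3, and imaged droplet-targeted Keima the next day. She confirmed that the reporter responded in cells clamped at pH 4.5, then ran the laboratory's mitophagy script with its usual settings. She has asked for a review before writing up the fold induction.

Reusing a working script after an acid clamp is what nearly anyone would do first. The difficulty is that forcing fat into lysosomes can raise their pH. Delivered droplets may then fall below a mitophagy threshold, especially with the active adaptor, shrinking the apparent induction. The clamp overrides that very difference.

She should reset the threshold to the 99th percentile of background-corrected I560/I440 in neutralized cells. More importantly, she should test it on real lipid-containing lysosomes. That means collecting stacks with tagged LAMP1 and a spectrally distinct lipid dye, and identifying fully surrounded droplets regardless of LysoTracker staining. For each construct, the pass rates of surrounded droplets (s), free droplets (b) and all droplets (p) give a lysosomal fraction of (p − b)/(s − b). If s is barely above b, she should report enclosure itself.

I would also request surface LAMP1 staining without permeabilization, plus cell and medium triglyceride after six serum-free hours, because exocytosed cargo escapes imaging. The size of the undercount is unknown. High s with both constructs would justify plain thresholding.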